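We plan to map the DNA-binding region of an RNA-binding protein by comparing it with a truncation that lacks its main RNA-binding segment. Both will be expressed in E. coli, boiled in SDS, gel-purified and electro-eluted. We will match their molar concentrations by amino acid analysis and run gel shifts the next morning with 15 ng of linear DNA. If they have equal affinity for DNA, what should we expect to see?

Unequal loading is what people usually question in such comparisons, and your amino acid analysis takes care of it. Less obviously, your two samples may retain different amounts of material from their source. When retained material inhibits an assay, differences in cleanliness look like differences in activity. In sequencing work, the same adapter-bearing DNA is cut well after purification and poorly in its spent ligation mixture, probably owing to an inhibitor that nobody has identified.

For you, the thing to watch is bacterial RNA, which SDS boiling, electrophoresis and electro-elution do not reliably remove. It can mask DNA binding, probably by competing for the same surface. I would suspect the full-length protein of keeping more, so it may shift less DNA despite equal affinity. You might then conclude that the deleted segment inhibits DNA binding on its own. The size of any gap can't be predicted.

Test each construct with and without RNase pretreatment. Begin at 0.5 units of RNase A and 20 units of T1 per 500 ng protein, for 30 minutes at 37°C, and titrate all four samples together. Include probe with RNase alone at each dose, and each protein sample without probe. If RNA explains a gap, digestion should narrow it. Before interpreting any weak shift, establish that the treated protein is soluble and that no RNA remains. If you can't achieve both, try putting the two constructs through anion exchange or on-column 4–8 M urea washes with refolding.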